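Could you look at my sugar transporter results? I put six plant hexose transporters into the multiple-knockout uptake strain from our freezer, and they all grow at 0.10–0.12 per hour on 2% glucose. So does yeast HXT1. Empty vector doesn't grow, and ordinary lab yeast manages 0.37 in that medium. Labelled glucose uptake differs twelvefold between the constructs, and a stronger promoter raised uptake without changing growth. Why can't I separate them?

My best bet is that the strain limits growth downstream of uptake, since extra transport buys nothing and HXT1 hits the same ceiling, far below wild type. Around 0.1 per hour suggests respiratory growth or a sick background. Check the stock's genotype and history, particularly for hexokinase or glucose sensor deletions and repeated Cre-loxP marker recycling, which can rearrange chromosomes.

If it's an EBY.VW4000 type, grow the empty vector and HXT1 strains on 2% maltose, which bypasses hexose transporters. Equally slow growth points to the host or medium, so top up its auxotrophic supplements, test for petites on glycerol and get a fresh stock. Faster growth suggests a glucose-specific defect. If the ceiling persists, obtain or build a clean Cas9 knockout, and confirm that HXT1 restores growth toward its wild-type parent's rate before retesting all six.

Meanwhile, try 0.05, 0.1 and 0.2% glucose with washed maltose precultures, so that transport becomes limiting. If the rates still coincide, rank the transporters by uptake Km and Vmax.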